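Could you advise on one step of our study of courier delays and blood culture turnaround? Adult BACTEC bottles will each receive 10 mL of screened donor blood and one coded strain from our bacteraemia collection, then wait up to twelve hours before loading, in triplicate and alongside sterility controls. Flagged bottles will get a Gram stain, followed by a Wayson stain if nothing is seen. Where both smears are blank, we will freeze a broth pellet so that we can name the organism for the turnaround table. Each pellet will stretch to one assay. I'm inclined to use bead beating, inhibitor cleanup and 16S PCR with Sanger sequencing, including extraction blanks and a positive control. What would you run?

Your proposed assay suits these pellets well. The main danger in spending a whole sample on 16S is that a smear-negative bottle from a patient could contain a fungus or a mixture, giving no product or an unreadable trace. Your bottles, however, each receive one strain from a bacteraemia collection in screened blood. The target should therefore be a single bacterium, and broader sequencing would probably add cost without adding names.

Blank smears do not undermine that. Thin or poorly staining bacteria still carry 16S genes, and organisms that autolyse, such as pneumococci, will often leave amplifiable DNA when microscopy and protein-based identification struggle. Bead beating covers the tougher cell walls. Inhibition is a real risk, since haem and the bottles' polyanethol sulfonate can both suppress PCR, but your cleanup step is there for precisely that purpose.

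Some bottles might flag because of blood cell metabolism with little bacterial growth, leaving a faint product from reagent DNA or the original inoculum. Your sterility controls and extraction blanks should help expose false flags and background, while the positive control identifies a failed run. A pellet that gives no convincing sequence would simply remain unconfirmed. Sanger 16S also cannot separate certain close relatives, such as E. coli and Shigella or some mitis group streptococci, but that matters little when each result can be checked against the strain code after unblinding. The same comparison should reveal most contaminants or swaps.

I would run bead beating, inhibitor cleanup and 16S PCR with Sanger sequencing, with the blanks and positive control exactly as you propose.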